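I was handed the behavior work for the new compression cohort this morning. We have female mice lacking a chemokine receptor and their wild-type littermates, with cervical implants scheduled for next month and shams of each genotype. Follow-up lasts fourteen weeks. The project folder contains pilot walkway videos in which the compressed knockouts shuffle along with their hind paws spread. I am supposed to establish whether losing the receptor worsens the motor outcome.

That shuffle could be weakness, but this receptor could also affect pain. A knockout with well-preserved strength and tender feet might walk just like that, and I would report the effect backwards. My verdict therefore has to rest on swimming and rotarod, with sensory data to interpret the walking.

I need to start before surgery, then repeat gait and sensory sessions fortnightly in all four groups. After the mice settle for an hour, I'll count responses to ten touches per paw with the 0.4 g von Frey filament. More than two at baseline takes a mouse out of the pain analysis. I'll also take the mean of three tail flick latencies, or I could miss a heat difference arriving weeks earlier.

In the final week I'll film them in 25–30°C water, where their feet bear almost no load. Speed is distance over time, counting only continuous stretches clear of the walls.

It is tempting to run the rotarod throughout, but I might be giving them physiotherapy. That is unproven, yet I'll wait until the end. They get 30 slow minutes on each of five days, followed by three trials ramping from 3.5 to 35 rpm, stopped at 500 seconds and averaged. Should every sham last that long, sham swimming will have to reveal any inherent genotype difference.

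Could feebler mice just lift their paws less? If the rig is free, I'll finish with lumbar dorsal horn field recordings under anesthesia, stepping up sural nerve current and comparing both threshold and amplitude, since amplitude alone may differ.

Each genotype gets scored against its own shams, with pain and gait in separate figures. Knockouts that lose on both tasks have a motor deficit. Knockouts that win while hypersensitive are probably guarding, particularly if shuffling starts unexpectedly early. That inference has little direct evidence behind it, so before the terminal recordings I'll repeat the walkway with a non-sedating analgesic.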